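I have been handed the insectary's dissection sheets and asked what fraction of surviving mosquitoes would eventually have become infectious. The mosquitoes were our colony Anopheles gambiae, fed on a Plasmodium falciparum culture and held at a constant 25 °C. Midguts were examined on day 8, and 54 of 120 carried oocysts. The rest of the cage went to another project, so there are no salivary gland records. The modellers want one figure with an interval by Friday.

My first question is whether oocyst prevalence can stand in for eventual sporozoite prevalence. The final infectious fraction is O × C, where O is the share with oocysts and C is the probability that such a mosquito ever gets sporozoites in its glands. Heat can make infections fail after they establish, so in this pairing C drops steeply above 28 °C. It may also drop near the cold limit, around 17 °C, although that is less certain.

This cage stayed at 25 °C. At that temperature nearly every oocyst-positive survivor becomes gland-positive, so C is close to one and the ordinary reading holds. I have no reason to apply a correction or request another feed.

The estimate is therefore 54/120, or 45%. Its binomial standard error is √(0.45 × 0.55/120), about 4.5 percentage points, giving a 95% interval of roughly 36–54%. I will send that figure, noting that it describes survivors once parasite development has finished. The modellers can apply mosquito mortality separately.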